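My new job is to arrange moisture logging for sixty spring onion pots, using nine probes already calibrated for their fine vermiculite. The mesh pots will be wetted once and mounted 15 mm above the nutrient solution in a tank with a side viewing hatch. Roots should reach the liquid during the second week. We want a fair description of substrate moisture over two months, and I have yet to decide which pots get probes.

I could choose any nine if all sixty were going to behave alike. But each will acquire its own set of strands linking a porous material to a reservoir. Where wet strands touch along their length, they make capillaries that conduct water upwards, so a small difference in arrangement can produce a large difference in wetness.

Onion roots hang long and roughly parallel, which makes me suspect that some will wick. Probes assigned on the first day could miss those pots, and I'd describe the bench as drier than it is.

I know that a mere three chrysanthemum roots, bundled over a gap this size, can keep peat above 70% water by volume. I can't borrow that number for vermiculite, but I can plan around the possibility. I'll log the initial drying, then look through the hatch weekly, never lifting pots and so bundling the roots myself. I'll count pots with no roots in solution, separate roots and continuous wet bundles, and share the probes among those classes. I'll report each class's readings with its frequency. Near the end, I'll separate the bundles under two probed pots and see whether their readings fall against an untouched one.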